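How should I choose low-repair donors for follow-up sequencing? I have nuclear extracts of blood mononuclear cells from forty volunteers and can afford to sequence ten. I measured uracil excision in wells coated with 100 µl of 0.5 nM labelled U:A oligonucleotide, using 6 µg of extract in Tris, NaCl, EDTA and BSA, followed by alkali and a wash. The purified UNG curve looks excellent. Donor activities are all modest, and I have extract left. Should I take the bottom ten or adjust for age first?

The usual approach is to read activities off the standard curve and rank them, but here that could select donors with perfectly active enzyme. Without competitor DNA, apparent excision is weak and falls above roughly 0.5 µg of extract per well, probably because other proteins cover the scarce substrate. Purified standards lack those proteins, so they give no warning, and age adjustment cannot help.

Remeasure before choosing anyone:

1. Add 1 µg/ml herring sperm DNA to every sample and standard, with 100 mM NaCl. Salt and BSA alone are not enough.
2. Titrate competitor at 6 µg of extract, keeping the lowest concentration that maximizes cleavage without shifting the standards.
3. Dilute the extracts and choose a load where activity is proportional to protein.
4. Fit the standards' retained signal to y = A·exp(−Bx) + C. Calculate activity as x = −ln[(y − C)/A]/B, avoiding the plateau.
5. Confirm that lesion-free DNA stays intact, then rank by activity per microgram.

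The threshold rests on limited evidence. To check your original conditions, add excess UNG to extract-treated wells before alkali. Less cleavage than with UNG alone suggests covered substrate.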